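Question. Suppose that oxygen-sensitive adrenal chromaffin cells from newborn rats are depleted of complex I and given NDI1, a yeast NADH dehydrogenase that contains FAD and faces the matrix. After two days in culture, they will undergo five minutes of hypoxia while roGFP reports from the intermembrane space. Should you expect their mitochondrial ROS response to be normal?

Model answer. The replacement works in one compartment, while the sensor sits in another. Whenever a diffusible signal is measured that way, a new source can pass for the original one.

NDI1 could thus oxidize this probe and be wrongly scored as a faithful repair. In mouse glomus cells, it restores the intermembrane rise but turns the normal matrix fall into a rise, whether or not complex I remains. It probably leaks electrons when downstream flow slows.

For chromaffin cells, that reversal is only a suspicion, and settling it requires measuring on the enzyme's own side. Express matrix roGFP, without any other GFP, in normal and depleted cells, each with and without NDI1. Subtract baseline F400/F484 from its hypoxic value, confirm recovery, and verify the probe with 0.1 mM hydrogen peroxide. A positive change confined to NDI1 cells would reveal an altered response, however normal the intermembrane trace.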